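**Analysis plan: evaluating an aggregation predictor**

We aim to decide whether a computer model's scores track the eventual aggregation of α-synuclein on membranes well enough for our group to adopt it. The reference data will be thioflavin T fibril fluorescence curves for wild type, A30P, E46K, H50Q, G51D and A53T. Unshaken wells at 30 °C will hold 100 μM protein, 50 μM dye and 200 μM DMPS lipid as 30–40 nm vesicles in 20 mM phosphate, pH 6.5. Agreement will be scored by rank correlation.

The customary analysis would correlate the scores with plateau heights after two to four days. That would judge the model against the wrong order. Under these conditions, E46K and G51D lie below wild type at 100 h and roughly 50-fold or more above it at 400 h. H50Q makes its jump earlier, reaching about 30-fold by 100 h. We could reject a good model or adopt a poor one.

**Collection.** All six proteins will share one foil-sealed nonbinding plate with 0.01% sodium azide, in triplicate, with and without lipid. G51D will be the positive control for late aggregation. Because saturation would create false ties among the brightest variants, we will check headroom, initially trying a gain that puts the wild-type plateau below 1% of range. We will read every 20 minutes for 400 h.

**Acceptance.** If no curve rises late, the control has failed, and we will troubleshoot and repeat. Late-rising wells must show preserved volume, intact protein and fibrils. Any fault will be corrected and the plate rerun. Sound results will be confirmed with independent protein preparations, and later assays will extend past the last transition.

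**Ranking.** We will list the order at 40, 100, 200 and 400 h, but only the last will enter the fluorescence correlation. The 200 h values lack about nine-tenths of the E46K and G51D signals. We will state the reading time without claiming that the reactions have finished.

**Yield and structure.** Differences in dye binding are a possible contributor to the large signals. We will therefore measure soluble protein at 400 h and calculate the converted fraction as 1 − (soluble concentration ÷ starting concentration). Any structural claim will rest on a starting circular dichroism spectrum, followed by spectra and electron microscopy at 200, 400 and 600 h.

**Decision.** We will report correlations with both 400 h fluorescence and converted fraction. Since the model concerns how much protein aggregates, we will base adoption on the converted fraction.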